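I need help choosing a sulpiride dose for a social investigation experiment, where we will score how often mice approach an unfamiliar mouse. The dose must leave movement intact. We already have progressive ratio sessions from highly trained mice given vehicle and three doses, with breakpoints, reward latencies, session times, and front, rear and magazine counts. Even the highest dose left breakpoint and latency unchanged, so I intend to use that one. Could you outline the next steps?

Your breakpoints and latencies come from cued actions that the mice have repeated for weeks, whereas beam counts also capture unprompted movement. Dopamine blockade can reduce that movement before trained actions falter. Social approach depends on unprompted movement, so your highest dose could make a sluggish mouse appear unsociable.

1. Divide each zone's count by that session's duration, since mice quit at different times.

2. At every dose, compare each mouse's rates with its matching vehicle rates, keeping the zones separate.

3. Exclude doses that lower activity throughout the chamber, however normal the latencies look. A decline only at the front points more towards task engagement, but still needs checking.

4. Shortlist doses whose confidence intervals exclude a loss of activity large enough to distort your approach scores.

5. Test those doses against vehicle in the empty social arena, using the intended injection delay. Choose one that preserves locomotion there, and record distance during the social test too.

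Keep that pilot, because evidence for this sensitivity difference is thin and it can vary with timing and setting.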